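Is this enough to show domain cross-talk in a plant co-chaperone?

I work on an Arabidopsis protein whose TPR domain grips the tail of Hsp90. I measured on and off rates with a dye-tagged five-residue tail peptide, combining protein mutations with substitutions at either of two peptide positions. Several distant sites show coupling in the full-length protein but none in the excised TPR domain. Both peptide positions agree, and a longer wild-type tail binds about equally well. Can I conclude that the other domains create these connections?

Not yet. You need to run the mutants against that longer tail too. Its affinity is one binding energy, whereas coupling measures nonadditivity among four, and can disappear while wild-type binding stays put. Both substituted positions also sit in the same clipped, tagged ligand, so they can share its peculiarities.

Make the same substitutions in the longer native tail. With both proteins, remeasure your distant sites and a few uncoupled ones. Get Kd from koff/kon, pairing phases from the same conformation and reporting your choice, since the number of phases may change with length.

Compute RT ln[(Kd of protein mutant × Kd of tail mutant)/(Kd of wild type × Kd of double mutant)], noting that negative means extra weakening. Subtract excised from full-length at each length, with replicates and propagated errors. Even good kinetics leaves gaps below roughly 0.2–0.3 kcal/mol doubtful.

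A gap found with both tails supports cross-talk for those ligands. One that closes is specific to the short tagged complex, though not necessarily an artifact. How often this happens is poorly known, so test it directly.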